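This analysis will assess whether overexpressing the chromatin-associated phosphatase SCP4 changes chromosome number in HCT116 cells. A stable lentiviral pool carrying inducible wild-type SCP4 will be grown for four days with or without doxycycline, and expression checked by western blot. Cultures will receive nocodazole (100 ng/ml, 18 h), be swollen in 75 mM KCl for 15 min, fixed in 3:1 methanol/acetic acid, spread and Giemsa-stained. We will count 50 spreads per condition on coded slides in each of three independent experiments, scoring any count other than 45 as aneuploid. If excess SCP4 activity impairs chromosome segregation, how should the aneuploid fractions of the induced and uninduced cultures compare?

Let's start with what a spread records: the chromosomes a cell carried into the mitosis where we trapped it. Four days allows roughly four or five HCT116 divisions, so segregation errors have time to become altered counts before we add nocodazole.

What would we see if SCP4 did nothing? Both cultures would still give some counts other than 45, from existing variation, overlapping chromosomes and losses during spreading. That background should be similar in both, and ordinary inducing doses of doxycycline are unlikely to move it much.

Could the 18 h block create a difference? A cell that slips out of arrest becomes tetraploid, but we only count it if it replicates and reaches mitosis again. Few will manage that in the time available, especially with functional p53, and we would recognise them by counts near 90.

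Could we lose a real signal? Some daughters of faulty divisions will arrest and never give a spread, and some cells in the pool will express little SCP4. Both shrink the difference. To erase it, though, nearly all newly aneuploid cells would have to drop out, and cells with one or two gains or losses often keep cycling for a while, as continued induction generates more.

So, if excess SCP4 impairs segregation, we expect a higher aneuploid fraction in the induced cultures, mostly as a broader distribution around 45. Gains will be especially persuasive, since spreading mainly causes losses. The size of the increase will probably understate how many errors occurred.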